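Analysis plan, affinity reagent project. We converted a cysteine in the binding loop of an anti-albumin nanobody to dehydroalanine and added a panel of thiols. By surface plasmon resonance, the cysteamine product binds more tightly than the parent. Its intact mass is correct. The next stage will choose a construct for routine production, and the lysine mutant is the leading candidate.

Keep the cysteamine product as the lead, and assume that lysine will lose the gain until measured otherwise. Thiol addition to dehydroalanine gives both D and L residues and may rearrange the loop. Translation supplies only L, so matching charge and size does not assure matching affinity. On one chip, run identical concentration series of the parent, the adduct, the lysine mutant and the lysine mutant given the full chemical treatment, which tests for effects of processing alone. Adopt lysine only if it matches the adduct's affinity and kinetics. How often transfer fails is unknown.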